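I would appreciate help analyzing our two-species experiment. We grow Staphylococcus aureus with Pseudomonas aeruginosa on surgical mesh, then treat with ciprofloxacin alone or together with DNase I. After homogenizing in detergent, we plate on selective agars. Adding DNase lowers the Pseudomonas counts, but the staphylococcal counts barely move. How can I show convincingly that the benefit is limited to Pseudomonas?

Most people would reach for an equivalence test, but its interval bounds only the difference in colonies. Staphylococcal clusters can persist through detergent and homogenization. If DNase cuts the living cells per cluster tenfold, it could hide a whole additional log of killing.

First, run four groups together: vehicle (V), DNase (E), ciprofloxacin (A), and both (C). Count each species separately, including spent medium and washes. Using mean log10 counts, a positive E − V suggests dispersal, although growth or reduced competition could contribute.

Next comes the priority, which is comparing cluster sizes in the actual homogenates. If they differ, wash off the drug, divide every sample, and sonicate one portion gently until counts level off and sizes agree. This needs validation on your material, including a dispersed culture to check for damage.

Finally, report (C − A) − (E − V) with its confidence interval. A value below zero favors enhanced killing, provided dispersal boosts counts similarly with and without ciprofloxacin.

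If staphylococcal counts still match after equal dispersion, you can report no detectable extra killing for that species. The Pseudomonas decline, if it holds in total counts, is probably conservative.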